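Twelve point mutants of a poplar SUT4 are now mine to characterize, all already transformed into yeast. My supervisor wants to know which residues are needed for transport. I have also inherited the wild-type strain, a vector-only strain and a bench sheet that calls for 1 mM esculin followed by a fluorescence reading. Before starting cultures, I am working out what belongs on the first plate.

A dark mutant means nothing unless the wild type is bright. The sheet's concentration suits SUT1 proteins, whereas mine probably binds substrate more weakly. At 1 mM, even the intact protein could look like vector alone, and I might score twelve harmless substitutions as damaging.

The mutants can wait, then. My first plate will compare wild type and vector at 8 mM esculin and pH 5. I can't assume that this transfers from potato SUT4, since the evidence is slight and other groups have had varying success. I'll put both strains through 1, 2 and 4 mM as well, watch for crystals, and pick a level that separates them on repeat runs after dividing by OD600.

My second plate will test competition with 20 mM sucrose, alongside separate glucose and sorbitol wells. Losing roughly half the signal to sucrose and little to the others would satisfy me, and I could then screen the mutants. If the wild type never clears background, I'll turn to radiolabelled sucrose before interpreting any substitution.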